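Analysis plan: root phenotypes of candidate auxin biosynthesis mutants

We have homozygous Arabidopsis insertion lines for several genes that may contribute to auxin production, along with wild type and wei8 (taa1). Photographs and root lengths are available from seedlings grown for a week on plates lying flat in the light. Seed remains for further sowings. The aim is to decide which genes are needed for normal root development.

The existing measurements will describe baseline development only, because even wei8 can appear nearly normal under those conditions. Candidates will be classified from new plates held vertically for three days in darkness and then four in continuous light, at about 22°C. This regime strongly impairs gravitropism in wei8 and causes its meristems to degenerate. Every replicate plate will carry both controls.

The outcomes will be root length, vertical growth index (downward distance from root base to tip divided by root length), meristem size and the fraction of degenerated meristems. Tips will be scored by confocal microscopy after propidium iodide staining.

Controls will be analyzed first, since evidence for the enhancement comes mainly from one laboratory's images of one mutant. Unless wei8 clearly differs from wild type, normal candidates will be recorded as uninformative, and we will compare orientations and light schedules to find the best separation.

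Affected lines will proceed to rescue or to auxin measurement under the same regime, since transport and signaling defects can look similar. Negative conclusions will be limited to seedling roots under these conditions. Each figure will state orientation and light history.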